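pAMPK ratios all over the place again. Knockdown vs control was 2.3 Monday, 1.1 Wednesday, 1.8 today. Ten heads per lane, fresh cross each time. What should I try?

My best bet is variation in how the flies are handled before lysis, since AMPK phosphorylation responds within minutes to stress. First, rerun any leftover lysates from all three days on one gel, in duplicate. If the ratios converge, the blotting is responsible. If they stay apart, look at the flies or extraction.

1. Standardize the harvest. Sort a day or two ahead, then tip flies into liquid nitrogen without CO2. Vortex to detach heads, keep them frozen, and homogenize straight into SDS buffer with phosphatase inhibitors, heating immediately.
2. Match the flies. Use one sex, the same age and rearing density, fresh food the day before, and a fixed collection time. Pooling 20 to 30 heads at about 5 µL each reduces sampling noise and leaves enough for reruns.
3. Check the quantification. Run a twofold dilution series to confirm that both phospho and total AMPK are in the linear range, and block with BSA in TBST. Look at the raw control bands too, because a faint denominator makes ratios swing.

Your three results average about 1.7-fold and none goes downward, so there may well be a real increase. If this is neuronal RNAi, driving a hairpin may itself raise head pAMPK that much, so check against the same driver crossed to a GFP or luciferase hairpin before crediting your gene. Freeze five or six independent crosses with matched controls, process them together, and run a paired test on the log ratios. If the scatter persists, confirm that the knockdown itself is consistent by qPCR.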